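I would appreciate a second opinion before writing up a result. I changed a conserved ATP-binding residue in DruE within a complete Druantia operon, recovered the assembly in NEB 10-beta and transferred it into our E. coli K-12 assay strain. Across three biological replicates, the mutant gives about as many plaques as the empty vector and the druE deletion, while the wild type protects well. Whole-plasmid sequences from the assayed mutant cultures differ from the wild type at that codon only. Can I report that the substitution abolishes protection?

Plaque counts like these arise when the operon no longer stops the phage, either because of the intended change or because something else in it has broken. The second possibility matters when a complete, expressed defence system passes through a cloning strain of unknown tolerance. If the system harms that strain, defective copies can be selected, and the damage may sit far from the edited site. The remedy then is to rebuild directly in a host known to maintain the active operon.

You sequenced the entire plasmid from the very cultures you assayed, and only your codon differs. The passage through NEB 10-beta therefore left no secondary damage in this construct. The straightforward reading holds, and you have no need to rebuild it or try other hosts.

I would finish the work as follows.

1. Calculate each titre as the plaque count divided by the product of the volume plated and the dilution, expressed as a fraction.
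2. Within each replicate, divide the titre on the empty-vector strain by the titre on each other strain. This is fold protection, and a value near one means no detectable defence.
3. Plot all three replicates for the wild type, mutant and deletion on a logarithmic axis, with their geometric means.
4. State in the methods which strains you used and that the assayed plasmids were sequenced in full.
5. Freeze the verified clone in the assay strain and archive its reads.

You can report that the substitution abolishes detectable protection against this phage under your conditions. Keep the claim at that level, because plaque counts alone cannot distinguish a loss of ATP binding from a poorly folded protein.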